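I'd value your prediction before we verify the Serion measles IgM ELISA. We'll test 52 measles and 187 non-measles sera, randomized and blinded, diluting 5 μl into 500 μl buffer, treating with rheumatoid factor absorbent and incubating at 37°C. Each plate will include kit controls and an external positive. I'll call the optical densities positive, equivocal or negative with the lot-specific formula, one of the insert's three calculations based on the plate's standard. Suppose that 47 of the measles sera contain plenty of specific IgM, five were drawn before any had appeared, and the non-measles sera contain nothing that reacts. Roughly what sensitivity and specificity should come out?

Let's start with what is in the tubes. We have 47 sera with plenty of measles IgM, which should read well above the cutoff. The five early sera have none to detect, and the 187 non-measles sera have nothing that reacts, so both groups should sit near background. Our roughly 1:100 dilution and absorbent treatment are routine for this assay.

Could choosing the lot-specific formula over the other two calculations change the calls? The methods may place the equivocal boundaries slightly differently, which matters for readings near those boundaries. But all three are tied to the plate's standard, and we have strong positives and unreactive negatives. Reclassifying either would take a much larger shift than we would expect among approved calculations on a valid plate.

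So we should get a sensitivity of about 47/52, or 90%, and a specificity of about 187/187, or 100%, with few or no equivocals. The five misses reflect sampling before IgM appeared, and none of the calculations would recover them.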